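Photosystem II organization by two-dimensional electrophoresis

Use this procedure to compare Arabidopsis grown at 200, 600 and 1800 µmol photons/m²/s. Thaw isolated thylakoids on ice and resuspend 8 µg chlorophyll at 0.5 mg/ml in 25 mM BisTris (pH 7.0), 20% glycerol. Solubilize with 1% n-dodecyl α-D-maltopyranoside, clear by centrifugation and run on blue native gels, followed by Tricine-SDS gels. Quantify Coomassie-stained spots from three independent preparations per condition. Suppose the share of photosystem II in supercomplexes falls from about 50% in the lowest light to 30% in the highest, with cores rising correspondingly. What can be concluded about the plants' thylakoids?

The complexes are counted after detergent extraction, which can detach some LHCII from photosystem II and increase the apparent pool of cores. Here the detergent-to-chlorophyll ratio is about 20:1 by weight, a conventional mild treatment, and the α anomer of dodecyl maltoside preserves supercomplexes comparatively well. Some dissociation will occur, so the percentages are best reported as shares recovered under these conditions.

For solubilization to create the trend, however, it would have to be substantially harsher on the high-light samples. All receive the same detergent at the same chlorophyll concentration. High-light thylakoids also tend to contain more protein and lipid per chlorophyll, giving them, if anything, slightly less detergent per unit of membrane. That would not favour extra breakdown, and there is little reason to attribute a fall of 20 percentage points to the treatment.

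Provided the shift is consistent across the three preparations, conclude that plants grown in stronger light keep a smaller share of photosystem II in stable supercomplexes with LHCII, and a larger share as cores with little or no firmly bound antenna. The supercomplex share falls by about two-fifths between 200 and 1800 µmol photons/m²/s. This fits normal high-light acclimation, in which plants reduce their peripheral antenna and so deliver less excitation to each reaction centre. Faster photosystem II repair, which involves supercomplex disassembly, may also contribute at the highest irradiance.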